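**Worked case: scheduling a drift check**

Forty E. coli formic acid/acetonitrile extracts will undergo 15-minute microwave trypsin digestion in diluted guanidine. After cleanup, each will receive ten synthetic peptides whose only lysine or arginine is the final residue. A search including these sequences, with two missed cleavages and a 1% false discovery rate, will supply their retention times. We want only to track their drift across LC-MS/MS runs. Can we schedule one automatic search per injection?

Heat damage to the standards is the obvious worry, but they are added after heating ends.

A subtler issue is the preset boundary on candidates, since boundaries drawn around ordinary cases exclude unusual real ones. Thus FTMap's drug-pocket cutoff, derived from soluble proteins, misses real receptor pockets, probably because its simulated probes are spread among competing spots.

Exclusion is likely here too. These rapid digests can consist mainly of heavily miscleaved peptides, and allowing five missed cleavages typically identifies about 2.4 times as many bacterial peptides.

To affect the answer, however, the excluded class must contain something being measured. The standards have no internal trypsin sites, so they qualify under any cleavage limit, and naming more bacterial peptides cannot move their elution times. Schedule one search per injection with two missed cleavages, and plot each standard's retention time against run order.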